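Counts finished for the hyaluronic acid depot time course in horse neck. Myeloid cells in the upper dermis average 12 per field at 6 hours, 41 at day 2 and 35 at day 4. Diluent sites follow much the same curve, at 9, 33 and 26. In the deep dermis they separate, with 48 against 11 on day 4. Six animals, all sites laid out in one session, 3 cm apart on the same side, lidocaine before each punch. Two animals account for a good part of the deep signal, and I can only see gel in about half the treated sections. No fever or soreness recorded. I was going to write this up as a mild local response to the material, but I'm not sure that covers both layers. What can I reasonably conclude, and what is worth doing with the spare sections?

The layers tell different stories. The superficial response is largely procedural, since diluent follows nearly the same curve. If you shaved and scrubbed when laying out the sites, that alone can leave microscopic ulcers and dermatitis for days in normal-looking skin. Injection could also explain it, as could inflammation spreading from earlier biopsy wounds only 3 cm away. Lidocaine given just before each punch has little time to recruit cells.

The deep response is plausibly due to the material, but remains preliminary. I'd write: "Superficial myeloid infiltration was similar at treated and diluent sites. Deep dermal counts were higher at treated sites on day 4 (48 versus 11 per field), with substantial variation between animals and no recorded fever or soreness." Show all six paired differences, using the horse as the unit.

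Use the spares first to find the depot, with step levels and Alcian blue at pH 2.5. Missing gel may mean a missed depot or loss during processing, so look for empty spaces too. Then recount blind by distance from the gel. If your two high responders are simply those whose depots were hit, sampling explains the variation. If not, check them for ruptured follicles and do a Gram stain before concluding that they react more strongly.

Next, use H&E, Iba1 and CD3 to characterise the infiltrate. Check the epidermis too. Similar ulcers at diluent and treated sites would suggest preparation injury, which could mask a superficial effect of the gel. Day 4 is too early to judge persistence, so next time add days 14 and 28, with wider spacing, gentle clipping, a prepared but uninjected site and untouched skin.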